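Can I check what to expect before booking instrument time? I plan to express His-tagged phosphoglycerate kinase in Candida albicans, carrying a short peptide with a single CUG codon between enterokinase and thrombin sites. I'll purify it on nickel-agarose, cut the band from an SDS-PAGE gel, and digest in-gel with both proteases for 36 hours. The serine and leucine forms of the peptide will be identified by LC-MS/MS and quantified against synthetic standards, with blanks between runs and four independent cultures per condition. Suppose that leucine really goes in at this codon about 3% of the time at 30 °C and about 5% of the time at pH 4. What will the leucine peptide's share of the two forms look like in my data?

Expect the leucine peptide to make up about 3% of the two forms at 30 °C and about 5% at pH 4, giving serine-to-leucine ratios near 32:1 and 19:1.

With a single CUG codon, each protein molecule yields one peptide recording one decoding event. One residue in a short tag should barely affect nickel binding or gel migration, so the forms are recovered together. The leucine form will elute later on reversed phase and weigh about 26 Da more, and your synthetic standards correct for its different ionisation response.

Ordinary translation errors do produce variant peptides, but at roughly 0.001–0.1% for a given substitution. Even the top of that range is thirtyfold below your smaller signal and twentyfold below the gap between conditions. Most such variants also differ in mass, retention time or fragments, so they would not be counted as your leucine peptide.

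You should therefore see a small, distinct leucine peak whose share rises about 1.7-fold at pH 4. Four cultures per condition should resolve that if they agree to within roughly half a percentage point.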